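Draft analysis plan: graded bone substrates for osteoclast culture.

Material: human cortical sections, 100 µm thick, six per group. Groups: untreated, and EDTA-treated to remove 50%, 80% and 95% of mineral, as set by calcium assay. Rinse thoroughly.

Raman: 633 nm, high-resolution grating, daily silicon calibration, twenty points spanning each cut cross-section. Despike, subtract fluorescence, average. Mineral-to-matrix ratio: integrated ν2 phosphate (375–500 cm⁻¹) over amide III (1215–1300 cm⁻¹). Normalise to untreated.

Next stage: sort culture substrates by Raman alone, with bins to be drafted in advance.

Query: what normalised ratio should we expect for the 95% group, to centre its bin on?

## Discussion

Simple proportionality gives 0.05, but only if the phosphate window falls to zero when the mineral is gone and amide III stays constant. I should test those assumptions before centring a bin there.

EDTA works inward and can leave a mineralised core, but twenty points spanning the cross-section should represent that reasonably well. Thorough rinsing makes residual EDTA a minor concern. Daily calibration handles wavenumber drift, and fluorescence subtraction removes the smooth background. Amide III can change somewhat with collagen hydration and orientation, but a modest change in the denominator would move 0.05 only slightly.

The numerator worries me more. The window from 375 to 500 cm⁻¹ is broad, the ν2 phosphate band is fairly weak, and collagen has skeletal deformation modes in that region too. Integration counts all of that as mineral. In intact bone the error is tolerable, but with only a twentieth of the mineral remaining, collagen could supply most of the area. Because this is real, overlapping Raman scattering, neither finer resolution nor averaging will remove it.

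If a fraction f of the untreated window comes from matrix, the normalised ratio should be about f plus 0.05 times the remaining fraction. Purely for illustration, a matrix share of 10% gives 0.145, and 30% gives 0.335. The same floor would also squeeze the 80% and 95% groups closer together, making sorting harder.

I therefore expect a ratio above 0.05, quite possibly several times higher. I am fairly confident of the direction, but the size depends on the baseline procedure, so I cannot justify a numerical centre in advance. I would measure fully demineralised sections with identical processing to establish f, provisionally centre the bin at 0.05 plus 0.95 times f, and fix its boundaries only after checking that the calcium-assayed 80% and 95% groups separate.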